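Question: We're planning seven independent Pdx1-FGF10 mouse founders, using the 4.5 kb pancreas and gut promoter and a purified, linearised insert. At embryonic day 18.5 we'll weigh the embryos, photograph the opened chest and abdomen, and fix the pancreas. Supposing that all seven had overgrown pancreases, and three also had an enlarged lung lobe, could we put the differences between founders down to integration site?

Best answer: That reading treats the promoter's published range as complete, so that anything outside it must be an accident. But a rule drawn from a few conditions can fail reproducibly under new ones. Immunologists see this pattern with NK1.1, which marks one T cell subset in one mouse strain and favours another in a second strain, though nobody knows why.

Your founders would each have a different insertion, so three defects in the same organ would implicate the construct. By dismissing them, you would miss part of its real phenotype.

Lung is in fact an expected site for Pdx1-driven FGF10, and is malformed in something like half of founders. It normally shows weak PDX1 around day 12.5 and loses it by 14.5, but FGF10 probably keeps the expressing progenitors from moving on. Save every lobe from all seven, including those that look normal, and score each separately. Confirm local expression by transgene-specific RT-PCR and in situ hybridization, and co-stain for FGF10 and persistent PDX1 beside nontransgenic littermates.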